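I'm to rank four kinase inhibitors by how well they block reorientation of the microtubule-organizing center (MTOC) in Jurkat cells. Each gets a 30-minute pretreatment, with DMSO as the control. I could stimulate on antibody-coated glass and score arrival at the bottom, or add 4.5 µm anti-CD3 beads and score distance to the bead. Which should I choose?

The second option assumes that my reference point stays outside the cell. A small target can be taken in, and then it may sit beside an organelle that never moved.

Jurkat cells can efficiently engulf these beads. An inhibitor that stopped the MTOC but spared uptake could therefore look weak, while one that only stopped uptake could look effective. My ranking might mix two processes.

Since a short bead distance needn't mean polarization, I'll use glass, coated with 25 µg/ml anti-mouse IgG for an hour at 37°C. Cells get 1 µg/ml mouse anti-CD3 for 20 minutes on ice, then 15 minutes on the glass at 37°C, with inhibitor throughout. After fixation and staining with phalloidin and rabbit anti-tubulin, I'll take z-stacks of at least 70 cells per treatment, counting MTOCs that are both centered and at the glass.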